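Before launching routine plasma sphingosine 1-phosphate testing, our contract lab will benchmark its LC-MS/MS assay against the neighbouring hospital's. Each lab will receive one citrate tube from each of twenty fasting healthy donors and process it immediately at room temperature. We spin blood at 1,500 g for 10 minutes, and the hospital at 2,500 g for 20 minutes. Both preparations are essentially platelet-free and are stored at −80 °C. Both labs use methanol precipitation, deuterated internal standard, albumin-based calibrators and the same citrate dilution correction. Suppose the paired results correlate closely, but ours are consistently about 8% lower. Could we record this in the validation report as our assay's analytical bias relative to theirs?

Calling the difference analytical bias assumes that both assays received plasma with the same S1P concentration. That in turn requires equivalent blood tubes, no difference in contaminating cells, and no difference in S1P released before the plasma was removed.

Pairing takes care of donor variation, and you share the anticoagulant, dilution correction and storage temperature. Residual platelets would normally be a concern, but both preparations are essentially platelet-free. Carryover from your gentler spin would also tend to make your results higher.

Release during processing is harder to dismiss. Red cells continually export S1P to albumin and HDL, and platelets release it when activated. The hospital's plasma spends an extra ten minutes with those cells at room temperature, under greater centrifugal force. Any S1P released stays in the plasma after the cells are gone, so a negligible final platelet count cannot exclude it. With plasma S1P somewhere around 0.5 to 1 µM, your gap is only about 40 to 80 nM, a small fraction of what the blood cells hold. The hospital's samples could therefore contain more S1P even if the two assays agree perfectly, though some labs see such a rise with longer, harder spins and others do not.

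Close correlation would not distinguish this from a calibration difference, because a consistent processing effect preserves the ranking of donors. Nor would the deuterated standard, which corrects extraction and ionisation only after it is added. A true 8% difference between calibrator stocks is also quite plausible, but each spin protocol is tied to one assay, so your design cannot separate the explanations.

Recording the 8% as analytical bias would risk attributing a sample preparation effect to your assay. As designed, the comparison supports only a difference between the two complete workflows. Prepare each donor's plasma once, using one protocol, and send matched frozen aliquots to both labs. The difference on those split samples is the one to report as relative analytical bias.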